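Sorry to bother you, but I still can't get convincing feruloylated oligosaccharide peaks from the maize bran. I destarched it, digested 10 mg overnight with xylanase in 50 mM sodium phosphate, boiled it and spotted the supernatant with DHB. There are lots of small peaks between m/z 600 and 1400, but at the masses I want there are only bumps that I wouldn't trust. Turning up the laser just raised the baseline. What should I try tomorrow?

Tomorrow I'd clean up the digest you have and run a mild acid hydrolysis alongside it. Maize bran xylan is so heavily substituted and cross-linked that xylanase releases very little, and 50 mM phosphate suppresses what you do get.

For the cleanup, acidify the supernatant and load it on a conditioned C18 cartridge. Wash with water, elute with 50% acetonitrile, dry and redissolve in 20 µL. This removes salt and most plain sugars while concentrating the feruloylated ones. Spot 1:1 with DHB at 10 to 20 mg/mL containing 1 mM sodium chloride, with the laser just above threshold.

For the hydrolysis, heat 10 mg of destarched bran in 1 mL of 50 mM TFA at 100 °C for two hours, spin and clean up the same way. Much of the ferulate stays attached, but the products are short, so scan down to m/z 300 and look for sodium adducts at 349, 481 and 613 against a matrix blank.

If cleanup alone works, suppression was the problem, and you can switch to 10 to 20 mM ammonium acetate. If only acid works, digestion is limiting. For longer fragments, try a GH10 xylanase free of feruloyl esterase, with wheat bran as a positive control.

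Check the eluates at 325 nm too. Strong absorbance without convincing peaks would be my cue to move to LC-MS.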